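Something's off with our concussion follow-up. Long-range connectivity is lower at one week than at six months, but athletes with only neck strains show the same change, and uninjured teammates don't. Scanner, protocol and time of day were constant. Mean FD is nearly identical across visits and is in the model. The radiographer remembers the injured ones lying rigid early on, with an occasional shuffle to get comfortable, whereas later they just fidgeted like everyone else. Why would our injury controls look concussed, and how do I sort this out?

Probably both injured groups moved differently because their necks hurt. Stillness punctuated by big shuffles can give the same mean FD as steady fidgeting, but shuffles leave lingering artefacts that weaken long-range connectivity, and your covariate misses that.

Compare FD traces, spike counts and carpet plots across visits, plus FD's size, skewness, spectrum and autocorrelation (the last two are noisy in short scans). Covary about five principal components of these FD features, adding more if the features still predict residual connectivity. Report both models, since adjustment can remove real recovery.

Also censor frames above about 0.2 mm, plus one before and roughly ten seconds after each shuffle, then equalise retained data and rerun, with and without global signal regression. If the change shrinks in both injured groups, motion is your likely answer.

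If it survives, check pain scores, painkillers, breathing and time off training, and whether the neck strains involved head impacts. Either way, test concussion through the group by visit interaction against the neck strain controls, and pad necks comfortably in future scans.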